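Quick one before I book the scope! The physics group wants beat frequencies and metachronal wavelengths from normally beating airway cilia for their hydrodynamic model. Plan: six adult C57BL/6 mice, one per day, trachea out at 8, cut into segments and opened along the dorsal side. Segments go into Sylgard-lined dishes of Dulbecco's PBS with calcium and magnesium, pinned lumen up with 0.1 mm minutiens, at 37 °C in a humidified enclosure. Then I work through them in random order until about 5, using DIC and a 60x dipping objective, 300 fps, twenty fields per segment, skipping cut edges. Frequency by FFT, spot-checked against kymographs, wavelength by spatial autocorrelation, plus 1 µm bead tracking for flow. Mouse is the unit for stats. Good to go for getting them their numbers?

The camera will faithfully record whatever the cilia are doing, so the question is whether they will still be beating normally by the afternoon. Dynein runs on ATP, and standard Dulbecco's PBS with calcium and magnesium supplies no glucose, pyruvate, amino acids or bicarbonate. Your last segments will have spent about nine hours in it at 37 °C. Internal reserves may sustain them for a while, but slowing and loss of coordination are real risks, and both affect the numbers the physicists want.

That decline could easily go unnoticed. Slowed cilia still give clean FFT peaks, kymographs will agree because they use the same movies, and beads will report the correspondingly weaker flow. Random order spreads the bias across segments without removing it, and six mice on the same schedule could agree closely on the wrong value.

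The acquisition worries me much less. At roughly 10 to 25 Hz, 300 fps gives at least twelve frames per beat. Humidification limits evaporation, the temperature is appropriate, and skipping cut edges avoids the worst injury. Mouse trachea is patchily ciliated, so coordination may be only local, but that is real biology and your kymographs can show whether waves actually travel. Submersion changes the mechanical load relative to an intact mucus layer, although it also provides a well-defined fluid for a hydrodynamic model.

I would book the scope with two changes. First, hold and image the segments in a nutrient medium suited to your enclosure, such as HEPES-buffered DMEM/F-12 in room air, refreshed periodically. Second, on the first mouse, record a few reference fields soon after they reach temperature and revisit them through the day, then limit sessions to the period over which frequency and wavelength remain stable. I am fairly confident that a full day in PBS risks unrepresentative values. I am less sure how soon the decline would begin, which is what the repeated fields will tell you.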